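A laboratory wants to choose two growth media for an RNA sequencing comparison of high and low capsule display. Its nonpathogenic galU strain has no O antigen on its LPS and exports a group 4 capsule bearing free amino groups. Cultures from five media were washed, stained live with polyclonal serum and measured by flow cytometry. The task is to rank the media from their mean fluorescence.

Begin with what produces the reading. Approximately,

F = B + k × C × r × e,

where B is background, k is a detection constant, C is surface capsule, r is the fraction retained through handling, and e is the fraction still recognizable.

Ranking C by F − B requires r × e to be similar across tubes. Live staining protects e but leaves r uncontrolled, because this polymer has no LPS anchor. The existing ranking could therefore reflect handling.

Formaldehyde probably raises r by cross-linking the capsule's amino groups, while polyclonal binding can survive. It cannot recover discarded polymer, so it must precede washing.

Regrow the cultures, pellet once gently, and resuspend unwashed at 2 × 10^7 cells/mL in PBS with 0.5% formalin. Agitate overnight at room temperature, wash, stain, and rank by mean fluorescence minus the secondary-only mean.

The mechanism is inferred and the evidence covers one polymer, so no general factor can correct the old values. Before choosing media, split independent cultures and confirm that fixation gives stronger, steadier signals while polymer-negative and preimmune controls remain negative.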